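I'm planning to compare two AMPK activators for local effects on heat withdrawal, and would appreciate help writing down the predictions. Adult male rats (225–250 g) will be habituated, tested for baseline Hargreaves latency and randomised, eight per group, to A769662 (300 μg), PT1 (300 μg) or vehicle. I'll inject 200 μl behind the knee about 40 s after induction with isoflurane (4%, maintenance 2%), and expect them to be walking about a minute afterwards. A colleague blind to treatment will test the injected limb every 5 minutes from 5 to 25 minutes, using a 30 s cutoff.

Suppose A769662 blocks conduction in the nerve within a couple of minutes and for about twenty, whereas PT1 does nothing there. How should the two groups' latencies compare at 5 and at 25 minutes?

Hargreaves latency depends on impulses travelling from the paw through the sciatic branches behind the knee, so a conduction block there delays withdrawal for as long as it lasts. With onset at about two minutes and a duration of about twenty, your first test falls well inside the block and your last just after it ends.

Could leftover isoflurane lengthen the early readings? An exposure of a minute or so loads the tissues very little, and the rats will have been walking for roughly four minutes by the first test. Any trace of sedation would also be shared by the PT1 and vehicle groups, so it could not create a difference specific to A769662.

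At 5 minutes, therefore, predict clearly longer latencies with A769662 than with PT1, reaching the 30 s cutoff if the block is dense, while PT1 matches vehicle and stays near baseline. At 25 minutes, predict that A769662 latencies will have returned to or close to baseline, leaving little or no difference between the groups.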